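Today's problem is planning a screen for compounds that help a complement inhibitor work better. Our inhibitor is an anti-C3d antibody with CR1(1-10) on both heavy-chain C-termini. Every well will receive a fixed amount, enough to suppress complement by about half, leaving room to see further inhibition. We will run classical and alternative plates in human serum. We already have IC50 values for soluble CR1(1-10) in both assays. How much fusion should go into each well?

The usual move is to halve each monomer IC50 because the antibody carries two units, but that would overdose the alternative plates roughly three- to sixfold. Their signal could be so low that helpful compounds would go unnoticed.

Alternative convertases assemble on clustered C3b. Once one CR1 unit binds, its partner can probably catch a neighbor, although this mechanism is inferred. Classical convertases are built on C4b and show no comparable synergy.

So make two estimates. For the classical plates, divide the monomer's classical IC50 by about two. For the alternative plates, divide its alternative IC50 by about 6 to 12. If that IC50 were 60 nanomolar, you would start around 5 to 10 nanomolar intact fusion instead of 30. Make sure your monomer values refer to the serum dilution you will actually use.

That range comes from one protein family, so check it before committing the library. Titrate fusion and monomer together for each pathway, capture both plateaus, and use each measured fusion IC50 as that screen's fixed concentration.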